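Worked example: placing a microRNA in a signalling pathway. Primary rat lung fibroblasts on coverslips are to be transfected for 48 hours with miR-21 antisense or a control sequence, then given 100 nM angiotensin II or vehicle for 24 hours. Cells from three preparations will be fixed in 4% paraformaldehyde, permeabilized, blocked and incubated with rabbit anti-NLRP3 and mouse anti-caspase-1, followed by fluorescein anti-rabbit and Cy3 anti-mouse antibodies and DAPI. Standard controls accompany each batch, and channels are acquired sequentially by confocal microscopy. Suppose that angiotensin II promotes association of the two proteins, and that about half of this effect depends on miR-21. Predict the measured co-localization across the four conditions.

I start with the order of events. The antisense has 48 hours to inhibit miR-21 before angiotensin II arrives, and such inhibitors generally remain active for several days, so it should cover the stimulation. The two primary antibodies come from different species, and sequential acquisition largely removes bleed-through between fluorescein and Cy3.

Could nonspecific secondary binding or autofluorescence masquerade as co-localization? Fixed fibroblasts can fluoresce in both channels, and that would look like overlap. To create the expected pattern, though, the background would have to rival the specific staining, rise with angiotensin II and fall with the antisense. All four groups are transfected, fixed and blocked alike, and the standard unstained and secondary-only controls would expose a signal that large. I expect a small shared baseline at most.

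I also wonder whether increased protein abundance could raise overlap by chance, since confocal microscopy cannot resolve molecular contact. That could inflate a simple count of yellow pixels. However, Pearson's coefficient is fairly insensitive to overall brightness, and recruitment into shared puncta should raise it beyond diffuse overlap. Given that association really increases here, this affects the exact size of the response more than its direction.

I therefore predict low co-localization with control sequence plus vehicle, and similar or slightly lower values with antisense plus vehicle. Control sequence plus angiotensin II should give the highest value, with more double-positive cytoplasmic puncta. Antisense plus angiotensin II should be intermediate, clearly reduced but still above baseline. If I scale the angiotensin-induced increase to 1, the four groups should sit at roughly 0, 0, 1 and 0.5, with somewhat less reduction if inhibition is incomplete. That would place miR-21 upstream of part of the association response.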